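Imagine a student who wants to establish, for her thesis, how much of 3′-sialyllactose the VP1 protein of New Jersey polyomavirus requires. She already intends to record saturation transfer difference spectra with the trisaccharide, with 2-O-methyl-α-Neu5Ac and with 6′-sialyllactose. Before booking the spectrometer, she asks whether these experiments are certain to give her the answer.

Question 1. What would she miss by using the trisaccharide alone?

She would miss the need for anything past Neu5Ac. All the visible signals come from that residue, so it looks self-sufficient. However, its methyl glycoside produces no observable binding at 2 mM, and the 6′ isomer stays dark when mixed equally with the 3′ isomer. In the crystal, galactose is responsible for a little less than a third of the buried area, despite contributing no peaks. Its contacts with D298 are a probable, though unconfirmed, source of the requirement.

Question 2. How should she run the experiments so that an empty spectrum means something?

She should work in D2O, using 27 µM protein and a saturation time of 2 s. Beside her trisaccharide reference, she prepares one sample with the glycoside at 2 mM and another with the two sialyllactoses at 1 mM apiece. The chemical shift of Neu5Ac's equatorial H3 tells her whether a response comes from the α2,3 or the α2,6 form. When the glycoside gives nothing, she adds 3′-sialyllactose to that very tube, where new signals exclude a faulty sample. When an isomer gives nothing, she repeats it without its partner to exclude displacement.

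Question 3. Is the plan sure to answer her question?

It works for showing that Neu5Ac is insufficient for detectable binding to this protein under these conditions, and she can rely on it for that. It cannot exclude weaker binding that would emerge at higher concentrations. Nor does it define the minimal ligand, because none of her compounds lacks only the glucose. That claim calls for more evidence, such as binding by the disaccharide together with a structure of the complex. She should book the time, quote the tested concentration beside each negative, and propose a ligand that includes the α2,3-linked galactose.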